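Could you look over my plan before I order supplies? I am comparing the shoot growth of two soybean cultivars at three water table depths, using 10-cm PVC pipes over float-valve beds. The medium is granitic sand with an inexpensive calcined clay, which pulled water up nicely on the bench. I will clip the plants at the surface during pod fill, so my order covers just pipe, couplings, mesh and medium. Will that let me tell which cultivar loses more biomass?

Add a roll of polyethylene tubing. Line all your pipes, including borders, and keep the bottoms open so that the medium rests on the mesh. Although you will never extract roots, unlined pipes can restrict soybean's size and rooting depth even with ample water, confusing your drought comparison. That advice rests on a single system, and replicated lined and bare pipes, scored for biomass and root depth, would show whether it holds in yours.

Hold off on buying clay in bulk until soybean has matured healthily in a sample. Some products move water nicely while plants develop necrotic spots and die.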